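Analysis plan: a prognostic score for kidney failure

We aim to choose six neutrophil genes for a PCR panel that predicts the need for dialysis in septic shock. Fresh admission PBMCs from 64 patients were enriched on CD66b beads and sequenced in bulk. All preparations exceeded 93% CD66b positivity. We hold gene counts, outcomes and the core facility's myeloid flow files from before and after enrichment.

Gene selection will wait until we know which cells supplied the RNA. In sepsis, these beads can collect CD66b-low CD14⁺CD15⁻ monocytic cells along with CD66b-high granulocytic cells. Both count toward purity, so a predictive "neutrophil" gene could simply report monocyte content.

We will first replot live singlets as CD66b against CD14, keeping monocytes in the scatter gate and setting positivity with fluorescence-minus-one controls. Each patient will receive a granulocytic and a monocytic percentage. The frequency of this mixture is poorly established, so we will assume no default value.

Monocytic RNA share will be estimated as fr/(fr + 1 − f), where f is the monocytic cell fraction and r is relative RNA yield per cell. An illustrative fivefold yield turns 10% of cells into 36% of RNA.

We will then plot VCAN, CSF1R and each candidate against f, and model dialysis with and without f. Candidates will be called granulocytic only after confirmation in sorted CD66b-high CD14⁻ cells. If the files lack CD14, we will describe the source as CD66b⁺ cells that may include both lineages.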